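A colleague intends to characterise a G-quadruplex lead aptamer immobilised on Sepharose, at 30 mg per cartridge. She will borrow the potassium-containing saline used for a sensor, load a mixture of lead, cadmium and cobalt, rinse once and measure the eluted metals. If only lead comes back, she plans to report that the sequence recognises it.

The proposed result would not support that report. Some potassium salines reject cadmium and cobalt while holding lead on control DNA, so a tidy separation can occur without an aptamer. She needs a matched poly-T cartridge and a different medium.

That medium should be 5 mM MgCl₂ at pH 6.0 with nothing else in it. It leaves little lead on control DNA in clean solution, perhaps by filling nonspecific sites. Supplementing her saline with magnesium is no substitute.

With solutions at 4 °C, she should condition with 5 mL, apply 1 mL containing 30 ng of each metal, and replace her single rinse with five of 1 mL. Only elution belongs at room temperature: three 250 µL portions of 1 mM EDTA, pH 6.0, each held for seven minutes. She should run unspiked blanks and analyse every fraction, expecting any copper to emerge with the lead.

I recommend claiming recognition if the revised run recovers about 70–80% of the lead, with cadmium, cobalt and poly-T lead each under about 15%.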